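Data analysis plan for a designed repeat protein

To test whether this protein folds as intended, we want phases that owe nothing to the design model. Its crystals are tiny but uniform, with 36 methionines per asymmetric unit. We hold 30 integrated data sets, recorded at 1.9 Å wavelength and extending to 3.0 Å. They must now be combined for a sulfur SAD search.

The choice of merging program may determine success, because standard scaling can leave errors that obscure a 1% anomalous signal. Our primary merge will use phenix.scale_and_merge, for its local scaling and anomalous weighting, on all 30 unmerged sets, indexed alike and with Friedel pairs unaveraged. Crystal rejection and further collection will be considered only afterwards. We want multiplicity of a few hundred and overall I/σ beyond 100, since values in the dozens may not suffice. Because the evidence is narrow, we will run identical site searches on this merge and an AIMLESS one.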